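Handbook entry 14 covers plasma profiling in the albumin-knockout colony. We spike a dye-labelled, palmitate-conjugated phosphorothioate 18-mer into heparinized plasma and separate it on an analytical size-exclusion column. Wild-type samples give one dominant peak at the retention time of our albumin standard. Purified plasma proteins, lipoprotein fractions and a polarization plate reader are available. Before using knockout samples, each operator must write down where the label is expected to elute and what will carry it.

Do not default to lipoproteins. The backbone itself binds proteins, so the peak can remain at 60–80 kDa without albumin.

1. Measure Kd by polarization with 2 nM probe, with and without palmitate, to expose backbone binding. Cover albumin, HDL, LDL, transferrin and histidine-rich glycoprotein (HRG), because an omitted carrier can overturn the prediction.
2. Measure knockout concentrations, since many remaining proteins roughly double.
3. Calculate w = C/Kd, where C is molar binding-site concentration, because affinity and abundance both count. For illustration, 1 µM HRG at 5 nM gives 200, while 10 µM HDL at 300 nM gives about 33.
4. Drop albumin and sum the shares, w/(1 + Σw), within each elution window. Use trace probe, because scarce carriers saturate.
5. Run and titrate both plasmas, with free-probe and unconjugated controls, since isolated components can mislead. Remember that columns can lose rapidly dissociating complexes.
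6. Deplete the leading candidate and add it back, because position cannot identify a protein, even in wild-type plasma. Evidence is limited to one conjugate, and HRG remains unconfirmed.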